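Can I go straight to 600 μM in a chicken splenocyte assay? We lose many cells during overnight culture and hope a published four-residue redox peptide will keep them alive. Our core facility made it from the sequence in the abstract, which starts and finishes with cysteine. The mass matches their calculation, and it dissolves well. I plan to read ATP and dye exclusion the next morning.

Accepted answer: First ask whether the facility acetylated the N-terminus and amidated the C-terminus, then read the paper's methods. Abstracts often omit these caps, and a correct mass only confirms what the facility intended to make. With uncapped terminal cysteines, expect injury at 600 μM, even if the capped peptide protects. Have it remade with both caps if they are missing. Evidence is sparse and no safe threshold is known, so run an overnight series from 10 to 600 μM, rejecting doses that leave viability below roughly 90% of untreated cultures.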